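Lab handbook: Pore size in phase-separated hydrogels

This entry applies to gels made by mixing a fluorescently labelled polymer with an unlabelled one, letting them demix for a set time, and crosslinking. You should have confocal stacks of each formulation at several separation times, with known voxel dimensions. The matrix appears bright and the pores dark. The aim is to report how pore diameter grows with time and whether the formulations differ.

1. **Look inside the pores at all depths in every condition, especially late ones.** Coarsening can trap matrix droplets there, and the usual distance transform treats them as walls. A central droplet of diameter d in a spherical pore of diameter D cuts the inscribed diameter to (D − d)/2, so a speck can halve it. Local thickness also reads low. If only one formulation traps droplets, it falsely appears finer.

2. **Correct for fading with depth, then segment.** Save this mask for phase fractions. Better thresholds cannot remove the bias, because the droplets really are matrix.

3. **Label connected matrix components in 3D.** Find those entirely surrounded by pore, and review any touching the stack boundary by eye. Never fill slice by slice, since real struts resemble islands in section.

4. **Reassign confirmed islands to pore in a copy of the mask.** This is the essential step, because distances now reach the true walls. Record the islands' volume fraction.

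5. **Compute calibrated diameters from both masks for all conditions.** State whether you report mean local thickness (a volume-weighted mean) or twice the maximum distance (the largest inscribed diameter), since they differ.

6. **Measure pores by hand, wall to wall, ignoring droplets.** Filling rests on geometry and has little experimental backing, so it needs this check. Include droplet-free stacks to expose any offset between methods. Where droplets cannot be separated from walls, report manual values, marked as such.

7. **Compare pore size with stack depth.** Pores can reach roughly 100 µm within half a minute. If they outgrow the stack, image deeper or use in-plane widths throughout.

8. **Plot diameter against separation time.** If one curve suddenly lags, check for droplets. A gap that closes after correction came from inclusions.

Omit the correction if the pores have no inclusions or you want the clearance around fixed obstacles.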